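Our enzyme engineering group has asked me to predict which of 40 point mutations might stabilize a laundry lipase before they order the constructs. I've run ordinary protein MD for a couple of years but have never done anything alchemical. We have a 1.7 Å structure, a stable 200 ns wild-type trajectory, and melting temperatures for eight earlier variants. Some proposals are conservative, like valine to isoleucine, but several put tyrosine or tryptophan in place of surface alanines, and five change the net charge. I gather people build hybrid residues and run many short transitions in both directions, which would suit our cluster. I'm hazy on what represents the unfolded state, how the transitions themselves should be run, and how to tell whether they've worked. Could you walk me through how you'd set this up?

I'd use pmx with GROMACS, making each mutation in both the folded protein and a capped Gly-X-Gly peptide, which represents the unfolded state. The folded free energy change minus the peptide's gives ΔΔG, with negative values stabilizing.

- Build hybrids with a supported force field such as Amber99SB*-ILDN. Equilibrate both end states in three replicas of 10 to 20 ns, longer for tyrosine and tryptophan, whose rotamers settle slowly.
- Discard the first few nanoseconds, then run 100 transitions each way, spread across replicas, with soft-core potentials. Start at 100 ps for conservative changes and 200 to 500 ps for bulky or charged ones, and analyze with BAR.
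- For charge changes, put the protein and peptide in one box, restrained about 3 nm apart, and mutate them in opposite directions to conserve charge.
- Look for overlapping forward and sign-reversed backward work distributions, and replicas agreeing within about 2 kJ/mol. Poor overlap calls for longer transitions, while disagreement despite overlap calls for longer equilibrium runs.

Run your eight known variants first, comparing signs and ranking, since melting temperatures aren't free energies. Expect errors around 4 kJ/mol, enough to shortlist 10 to 15 constructs. If validation is poor, combine FoldX or Rosetta with homolog consensus instead.

Each separate peptide result can be reused wherever that substitution recurs.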